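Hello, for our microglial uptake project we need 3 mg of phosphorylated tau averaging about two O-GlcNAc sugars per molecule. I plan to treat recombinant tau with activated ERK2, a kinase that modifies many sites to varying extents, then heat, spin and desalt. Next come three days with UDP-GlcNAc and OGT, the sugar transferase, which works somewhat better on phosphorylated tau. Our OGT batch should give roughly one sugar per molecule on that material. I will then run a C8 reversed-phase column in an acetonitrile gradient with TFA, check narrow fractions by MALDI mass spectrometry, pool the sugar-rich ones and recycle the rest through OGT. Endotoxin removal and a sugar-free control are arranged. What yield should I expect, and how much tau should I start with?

If sugars land roughly independently at an average of one per molecule, about 26% of your tau will carry two or more. Adding some singly modified material gives an ideal pool of about 37% averaging two. That yield, however, assumes that you can separate and recognise the sugar-rich molecules.

What else distinguishes those molecules? After ERK2, they differ in phosphate number and position. A sugar shifts the retention of such a large protein only slightly, and phosphates shift it too, so each glycoform will probably smear across its neighbours. Narrow fractions might help if MALDI could identify the good ones, but a sugar adds 203 Da and a phosphate 80 Da. Two sugars and five phosphates differ by only about 6 Da, which intact tau MALDI will not resolve. You would risk pooling phosphate-rich tau as sugar-rich, and your uptake comparison could then reflect phosphorylation.

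Recycling would raise the sugar content without fixing that selection problem. Heat and acidic acetonitrile worry me much less, since tau is disordered and known to tolerate both.

The interference disappears if you enrich before adding phosphate, leaving a simple 203 Da ladder. You lose some OGT efficiency, but its preference is only modest. Assuming 0.6 to 0.7 sugars per molecule, the ideal pool becomes 15 to 20% per pass. Allowing for overlapping peaks and losses through phosphorylation and endotoxin removal, I would budget about 10% overall with recycling. I am fairly confident about the order, but that yield could be wrong twofold.

Take about 1 mg through the reversed route first to establish enrichment and recovery. Because existing sugars could alter what ERK2 does, compare that product's phosphorylation with your sugar-free control by peptide mapping before scaling up.

Plan on starting with 40 mg of tau, for roughly 4 mg of product. Treat it with OGT first, enrich on C8 with MALDI checks, recycle the sugar-poor fractions, and only then phosphorylate the pool with ERK2.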